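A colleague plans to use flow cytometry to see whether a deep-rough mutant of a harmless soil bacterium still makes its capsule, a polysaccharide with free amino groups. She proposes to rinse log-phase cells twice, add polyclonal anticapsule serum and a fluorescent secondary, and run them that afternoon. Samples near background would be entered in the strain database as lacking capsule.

**Review:** Before any rinse, fix the cells in 0.5% formalin in PBS, agitating overnight at room temperature. In deep-rough Shigella sonnei ΔgalU, this gives strong, specific staining of an amino-bearing capsule polymer with polyclonal Phase I antiserum, whereas live cells are faint and variable. Her plan risks a similar false negative. The gain is unproven in her organism, so she should check it against a live aliquot and confirm that fixed polymer-negative cells stay dark. She should start with fixation and enter no negative on live staining alone.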